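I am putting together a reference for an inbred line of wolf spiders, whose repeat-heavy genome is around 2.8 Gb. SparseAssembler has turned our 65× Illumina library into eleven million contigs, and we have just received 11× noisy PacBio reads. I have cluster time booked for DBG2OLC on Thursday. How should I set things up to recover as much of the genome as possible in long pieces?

Before Thursday, plot those contigs by depth and length. The longest will outline the single-copy band. Drop everything outside it, initially below half or above 1.5 times its centre, and everything under about 300 bp. Contigs serve to anchor long-read overlaps, and repetitive, erroneous or tiny anchors confuse that search. Be prepared to lose most contigs and over a third of their bases. Your PacBio reads still hold that DNA, so both total length and N50 can rise. The typical gain is unknown, so book a matching unfiltered run for comparison.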